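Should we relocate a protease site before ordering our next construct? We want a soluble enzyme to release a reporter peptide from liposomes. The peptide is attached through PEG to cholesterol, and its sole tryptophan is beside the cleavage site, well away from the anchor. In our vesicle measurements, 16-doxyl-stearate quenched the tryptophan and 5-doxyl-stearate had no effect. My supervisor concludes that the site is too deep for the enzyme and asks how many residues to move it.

Hold the order, because the site may already be in water. With tethered peptides, an exposed tryptophan can give exactly this result, probably because the 16-doxyl chain loops back toward the headgroups. True burial generally brings 5-doxyl quenching as well. You therefore have no depth from which to count residues.

Base the decision on whether a water-soluble quencher reaches the tryptophan. Using 290 nm excitation, measure intensity before (I₀) and after (I) acrylamide additions, and fit I₀/I = 1 + Ksv[acrylamide]. Do this with and without liposomes, for both tagged and untagged peptide. Record emission spectra too, and use di-8-ANEPPS to establish that the conjugate really is on the vesicles.

If it binds, retains roughly 60% or more of its buffer Ksv, and emits around 350 nm, keep the design and test cleavage directly. An enzyme is much larger than acrylamide, so exposure cannot guarantee cutting. Relocate the site on grounds of burial only if Ksv collapses and the spectrum shifts blue. The looping explanation remains unproven, so also confirm that your 5-doxyl probe entered the liposomes.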